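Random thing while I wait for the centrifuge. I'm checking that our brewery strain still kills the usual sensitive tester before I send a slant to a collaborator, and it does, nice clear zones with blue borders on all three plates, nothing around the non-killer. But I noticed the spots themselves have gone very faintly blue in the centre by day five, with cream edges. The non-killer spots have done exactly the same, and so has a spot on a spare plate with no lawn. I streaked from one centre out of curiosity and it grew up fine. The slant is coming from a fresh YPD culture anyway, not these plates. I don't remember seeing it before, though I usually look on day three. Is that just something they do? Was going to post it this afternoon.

Yes, that's just something they do on methylene blue plates, so go ahead and post it.

The centre of a spot is the oldest, most crowded and most starved part. By day five, some cells there have died or slowed down enough that they no longer reduce the dye to its colourless form, while the growing edge stays cream. It only takes a minority of stained cells to give a faint tint, and on day three you would usually be too early to see it.

You have already covered everything I would check:

- The non-killer does the same, so it isn't related to making toxin.
- The spot without a lawn does it too, so it isn't caused by the tester.
- The centre grew when streaked, so there are still live cells in it.

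Clear zones with blue borders on all three plates, with nothing around the non-killer, are the result that matters, and your slant comes from a fresh culture anyway.

It's worth sending a plate photo with the tester's name and your assay pH and temperature, so your collaborator can reproduce the result. Suggest that they freeze a glycerol stock on arrival and score their own plates on day three.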